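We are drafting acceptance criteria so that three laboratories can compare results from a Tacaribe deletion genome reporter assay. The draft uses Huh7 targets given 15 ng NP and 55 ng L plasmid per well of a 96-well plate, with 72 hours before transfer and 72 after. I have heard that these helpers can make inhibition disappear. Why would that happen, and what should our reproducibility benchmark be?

Under those conditions helpers do hide most of the inhibition, despite the lower minigenome content of the supernatant. The cause has not been settled. Extra NP and L might ease competition between the genomes, or reporter output might hit a ceiling. Either way, your laboratories could agree closely on a false negative.

Have every site test shared supernatants on untransfected targets, with helper-supplied targets as a comparison. Each should qualify its readout using deletion-free material undiluted and at 1:3, 1:10 and 1:30. Require a matching decline in signal and clear separation from both no-L supernatant and spare wells read directly after washing off the inoculum.

A site with insufficient signal can try the producer helper dose scaled to well area, then titrate to the lowest workable amount. Its negatives should count only if it detects both dilution and a shared inhibitory reference genome.

Build the benchmark on the background-corrected ratio of deletion to control signal in qualified untransfected targets, and set your between-site limits on that ratio.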